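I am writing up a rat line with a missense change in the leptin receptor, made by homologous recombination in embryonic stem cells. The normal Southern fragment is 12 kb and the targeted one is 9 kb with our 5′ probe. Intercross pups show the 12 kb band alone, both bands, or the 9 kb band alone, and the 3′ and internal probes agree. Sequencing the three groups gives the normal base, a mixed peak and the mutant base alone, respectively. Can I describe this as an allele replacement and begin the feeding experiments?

A hasty conclusion drawn from the two-band pups alone could miscount their normal copies. Targeting can create a tandem duplication that reaches past the diagnostic restriction sites and keeps a normal copy next to the mutant one. When only heterozygotes have been examined, this goes unseen, because their untargeted chromosome supplies the normal band and base anyway.

Your third group settles the matter. Those pups have only the 9 kb band and only the mutant base. A normal copy retained on the targeted chromosome would be inherited with the mutation, so even homozygotes would show the 12 kb band and a mixed peak. Yours show neither. You can call this a replacement and proceed in the ordinary way.

1. Prepare the validation figure with all three genotypes side by side. Include the restriction map, probe positions and sequence traces, so that readers can see the normal sequence disappear.

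2. State the evidence directly: "Flanking and internal probes confirmed targeting, and homozygotes lacked the normal fragment and base."

3. Genotype the colony with your existing assays, reading two bands as heterozygous and the targeted band alone as homozygous. Include a known sample of each genotype in every run, and record genotype counts as litters arrive.

4. Check receptor RNA and protein in a relevant tissue, such as the hypothalamus, as you would for any new allele. A correctly placed missense change can still alter abundance, which would affect how you explain a phenotype.

5. Start the feeding experiments with littermate controls matched for sex and age, and keep the people taking measurements blind to genotype.

There is no need to delay for a cross to a null, a copy-number assay or genome sequencing to look for a retained normal copy. Your intercross has already excluded one.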